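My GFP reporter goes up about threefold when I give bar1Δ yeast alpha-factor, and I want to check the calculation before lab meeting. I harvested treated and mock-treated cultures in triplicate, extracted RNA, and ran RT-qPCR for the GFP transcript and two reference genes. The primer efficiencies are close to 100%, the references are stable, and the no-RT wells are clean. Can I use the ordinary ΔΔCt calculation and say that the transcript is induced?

**Best answer:** Yes, you can. A threefold pheromone response is ambiguous when the readout is reporter protein per cell. Sensitized yeast can gain three- to fourfold in that quantity under any promoter, in a dose- and Ste12-dependent way, even with FAR1 deleted. Fluorescence measurements therefore need side scatter normalization and constitutive reporter controls.

You measured extracted RNA against reference transcripts, so extra protein per cell does not enter your result, and the usual calculation applies.

For each culture, subtract the mean Ct of the two references from the GFP Ct to get ΔCt. Subtract the mean mock ΔCt from the mean treated ΔCt to get ΔΔCt, and calculate the fold change as 2^(−ΔΔCt). Work out the confidence interval on the Ct scale from your biological replicates, and then convert its limits in the same way.

If that interval lies above one, report that pheromone induced the transcript about threefold relative to the references. As with any relative RNA measurement, this does not address changes affecting all transcripts equally.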